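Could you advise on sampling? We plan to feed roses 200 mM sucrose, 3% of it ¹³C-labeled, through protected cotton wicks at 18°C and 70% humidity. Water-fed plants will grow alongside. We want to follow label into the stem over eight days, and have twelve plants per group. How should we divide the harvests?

Natural ¹³C is the obvious concern, but your water-fed plants provide that baseline.

A schedule also assumes that solute keeps moving along the fibers, and strong solutions can solidify en route, probably as water evaporates. In rose this can happen with sugar at 300 mM or more, making delivery fall short and calling for feeding through a cut leaf rachis. You are using 200 mM, at a temperature and humidity where wicks do deliver sugar to the stem, so keep them.

Thread each through a 0.5 mm hole about 5 mm below the node. Harvest six randomly chosen plants per group on day four and the rest on day eight. Analyze the bud's internode and its two neighbors separately, counting each plant as one replicate.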